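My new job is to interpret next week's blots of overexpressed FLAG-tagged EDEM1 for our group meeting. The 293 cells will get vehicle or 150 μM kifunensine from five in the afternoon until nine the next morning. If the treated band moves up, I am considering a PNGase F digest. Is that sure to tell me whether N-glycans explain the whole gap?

Yes, provided digestion is complete. Without it I could credit everything to mannose, although EDEM1 treated this way can stay shifted after its N-glycans are gone.

I'll run both denatured lysates with and without enzyme on one gel, keeping the digests adjacent and EDEM1 loads similar. Any remaining gap gets a repeat with more enzyme. The digest won't identify its cause, and an uncleaved signal sequence is only a guess.

If the bands meet, I'll credit N-glycans. If complete digestion leaves them apart, I'll report an additional contributor.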